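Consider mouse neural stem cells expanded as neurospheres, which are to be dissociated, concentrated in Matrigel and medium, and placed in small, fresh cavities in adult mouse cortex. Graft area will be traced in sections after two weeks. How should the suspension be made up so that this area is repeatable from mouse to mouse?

Within a cavity, graft area equals available area minus unfilled space. Variable gaps therefore produce variable areas, however firm the gel, so the carrier should be chosen for fill.

For dense embryonic mouse forebrain cells in such cavities, 1:2 and 1:3 Matrigel:medium often leave gaps. A 1:4 mix is more repeatable, with larger grafts than 1:3 or 1:5.

That makes 1:4 the first candidate for neurosphere cells, though it is unproven for them and results vary among labs. Compare it blind with your regular mix in several matched mice each, and retain 1:4 unless yours fills as fully and consistently.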